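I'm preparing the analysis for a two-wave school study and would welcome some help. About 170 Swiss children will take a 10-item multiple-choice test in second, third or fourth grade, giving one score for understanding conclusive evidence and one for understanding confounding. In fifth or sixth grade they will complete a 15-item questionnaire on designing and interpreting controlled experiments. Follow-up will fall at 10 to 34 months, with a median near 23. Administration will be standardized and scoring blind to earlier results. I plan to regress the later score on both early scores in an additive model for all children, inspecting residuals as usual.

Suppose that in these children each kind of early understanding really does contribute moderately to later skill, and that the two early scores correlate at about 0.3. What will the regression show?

You should expect two positive coefficients, each somewhat smaller than its slope when fitted alone. A correlation of 0.3 inflates their standard errors by only about 5%. With 170 children, standardized effects of around 0.3 would have standard errors of roughly 0.07, so both would usually be detected, although short subscales will weaken the observed effects.

The spread in follow-up could matter if prediction fades with time, since children retested at 10 months would then have steeper slopes than those retested at 34. But pooling would simply give something near the average slope. To erase it, the relationship would have to vanish for most children or reverse for some, which doesn't fit the moderate contributions you are supposing. Each child's interval also applies to both predictors, so it is unlikely to favour either much.

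The straightforward expectation holds. The regression should show each kind of early understanding predicting later skill with the other held constant, averaged over a follow-up of about two years.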